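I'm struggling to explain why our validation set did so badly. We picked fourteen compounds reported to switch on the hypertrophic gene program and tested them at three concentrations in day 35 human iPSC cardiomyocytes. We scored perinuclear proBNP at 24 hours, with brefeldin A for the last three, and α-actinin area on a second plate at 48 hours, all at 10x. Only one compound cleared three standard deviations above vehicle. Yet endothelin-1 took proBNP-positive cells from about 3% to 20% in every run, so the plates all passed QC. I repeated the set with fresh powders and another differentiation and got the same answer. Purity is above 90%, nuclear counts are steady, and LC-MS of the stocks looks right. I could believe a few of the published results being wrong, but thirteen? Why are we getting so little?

My best bet is that the assay only detects very strong agonists. In iPSC cardiomyocytes, compounds can raise NPPA or NPPB mRNA severalfold without registering on proBNP staining, so endothelin-1 passes QC while moderate actives are missed. Area at 10x is unlikely to rescue it, because even endothelin can leave cell area unchanged and lower detected fiber area.

Start with qPCR on five misses at 6, 24 and 72 hours, serum-free and without brefeldin. Measure both NPPB and NPPA, since weak agonists may move only one. Include vehicle, endothelin and a moderate control such as 10 nM bryostatin-1. If the misses raise transcripts, make qPCR your deciding assay. Either way, test all fourteen across differentiations before calling any inactive.

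Meanwhile, revisit your existing images. Express each compound as a percentage of the endothelin response, using continuous perinuclear intensity, and look for dose trends that repeat across both runs. Consistent small shifts mean the hit rule is too strict, so test against vehicle across replicates instead. If endothelin wells contain obvious rings scored as negative, fix the mask or intensity cutoff. If vehicle cells have rings too, a high baseline is hiding the induction.

Your 20% needn't mean poor staining, but if you need imaging for throughput, titrate the antibody, then run endothelin from 0.01 to 100 nM at two densities after 48 hours in serum-free medium, imaging at 20x. Choose the conditions that best resolve a low dose, and add that dose and the moderate control to plate QC. Let imaging exclude compounds only if it reliably detects both.

The other likely contributor is the model. Many published inducers come from neonatal rat cells, and some transfer poorly. Phenylephrine, for example, is unreliable in iPSC cardiomyocytes, where α1A receptor expression is low. Check how many of your fourteen were shown in human cells, at what exposure, and whether the failures share a pathway. Transcript changes after several days needn't produce proBNP at 24 hours.

If only the controls work by qPCR, try the same compounds in neonatal rat cells. Activity there points to species or maturity, and I'd then try matured cells or a second line and rebuild the set around human-validated agonists.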